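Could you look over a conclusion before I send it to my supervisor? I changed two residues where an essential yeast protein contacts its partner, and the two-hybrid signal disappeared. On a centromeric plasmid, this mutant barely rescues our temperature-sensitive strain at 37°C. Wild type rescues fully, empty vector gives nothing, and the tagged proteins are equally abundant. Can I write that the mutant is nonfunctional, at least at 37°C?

That claim needs another experiment. The chromosomal product may survive heating and hold on to the partner, shutting out a weak binder that would work adequately alone. None of your controls excludes this, and variants without a two-hybrid signal can still support growth.

First, put your existing constructs into a strain whose chromosomal copy is doxycycline-repressible. Add doxycycline and verify depletion on a blot that resolves native from tagged protein.

Next, compare growth and activity in both strains at 37°C. Ideally, include a partly impaired mutant that binds normally, whose score should stay put. If only your interface mutant improves, re-express the temperature-sensitive protein and see whether the defect returns. If it stays poor after depletion, the defect is its own.

Should your protein oligomerize, retest successful rescuers too, because resident subunits can prop up faulty ones.

Reports are mixed, so only this comparison will tell you whether your protein is affected. Meanwhile, write that the mutant "complements poorly in the temperature-sensitive background, possibly because of competition."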